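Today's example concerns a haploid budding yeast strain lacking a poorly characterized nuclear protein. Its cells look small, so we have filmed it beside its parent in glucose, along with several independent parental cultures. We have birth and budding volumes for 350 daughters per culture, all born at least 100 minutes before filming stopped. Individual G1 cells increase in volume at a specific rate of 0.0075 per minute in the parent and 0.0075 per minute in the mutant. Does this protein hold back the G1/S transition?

The familiar approach is to ask how much cells born at the same size grow before they bud. Recall when that goes wrong. Log volume gain equals specific growth rate multiplied by G1 duration. At doubling times of roughly 86 to 124 minutes, daughters do not wait appreciably longer to make up for slower growth. A sluggish mutant therefore gains less and seems to have lost an inhibitor, and we have to score it in minutes.

Here, though, both rates are 0.0075 per minute. Gain is duration multiplied by the same constant in both strains, so we can go ahead with our volumes.

First, calculate ln(V_bud/V_birth) for every daughter. Our cells were born early enough that long G1 phases should be fairly represented, and 350 is enough for a confirmation.

Second, find the central 80% of birth volumes in each strain, keep the range they share, and cut it into ten bins of equal width. We do this because small newborns normally wait longer.

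Third, subtract the parent's median gain from the mutant's in every bin, and average the ten differences.

Fourth, run a rank-sum test per bin and combine the P values by Fisher's method. That means comparing −2Σln(P) with a chi-squared distribution on 20 degrees of freedom. Begin with a cutoff of 0.001.

Fifth, put the independent parental cultures through the same calculation. They show how often false positives occur and how large an effect we should demand.

If the mutant's gain is convincingly lower, read it in the ordinary way: G1 is shorter, and the protein probably restrains the transition. At this growth rate, a score of −0.075 would correspond to ten minutes. A higher gain would suggest that the protein promotes the transition. Since our endpoint is a visible bud, we would then check whether commitment itself has moved or only bud emergence.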